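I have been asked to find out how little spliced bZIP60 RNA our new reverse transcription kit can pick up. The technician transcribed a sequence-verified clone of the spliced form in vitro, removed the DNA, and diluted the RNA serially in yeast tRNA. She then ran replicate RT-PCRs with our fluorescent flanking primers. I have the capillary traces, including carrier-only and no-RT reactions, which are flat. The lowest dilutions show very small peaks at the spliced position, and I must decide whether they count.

These peaks arise when the primers copy whatever bZIP60 template is in the tube and the instrument sorts the labeled products by length. With plant cDNA, I would hesitate over a faint one, because PCR across the double hairpin of the unspliced form can yield a product at the spliced position. I would then need to amplify genomic DNA in parallel and subtract its signal.

What is in these tubes, though? The only bZIP60 RNA came from a spliced clone, and the carrier is yeast tRNA. There is no unspliced template to produce that artifact, so subtracting a genomic background would only remove real signal.

I can treat this as an ordinary dilution series. The flat controls argue against contamination and leftover plasmid. I will count correctly sized peaks that clear baseline noise, fit area against input copies over the linear range, and report the lowest input detected consistently across replicates. Occasional dropouts at a few copies are expected from sampling. I will label the result as the kit's sensitivity for pure spliced RNA.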